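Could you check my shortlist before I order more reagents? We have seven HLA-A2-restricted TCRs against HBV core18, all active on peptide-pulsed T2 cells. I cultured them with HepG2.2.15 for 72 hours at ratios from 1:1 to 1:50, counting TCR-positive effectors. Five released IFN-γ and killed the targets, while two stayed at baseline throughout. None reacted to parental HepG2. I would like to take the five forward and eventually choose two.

The usual approach is to keep whatever responds to an antigen-expressing line, and its flaw is that the line may display too little of a particular epitope. That matters when no TCR against the epitope responds, as can happen with envelope S172 on HepG2.2.15. You would then need more antigen and another cell background before rejecting anything.

Your seven TCRs, however, share one epitope, and five recognize it on these very cells while ignoring the parental line. The target demonstrably presents core18, so go ahead as you intended.

1. Drop the two nonresponders. You do not need new target lines to justify that decision.
2. Compare the other five by IFN-γ and killing across your existing effector titration.
3. Titrate peptide on transduced CD8 cells and on purified, transduced CD4 cells. The CD8 curves may overlap, whereas CD4 responses reveal coreceptor independence. Rank by function, since multimer brightness can mislead.
4. Confirm your best two on infected HLA-A2-positive liver cells, remembering that no cultured line proves presentation in a patient's hepatocytes.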